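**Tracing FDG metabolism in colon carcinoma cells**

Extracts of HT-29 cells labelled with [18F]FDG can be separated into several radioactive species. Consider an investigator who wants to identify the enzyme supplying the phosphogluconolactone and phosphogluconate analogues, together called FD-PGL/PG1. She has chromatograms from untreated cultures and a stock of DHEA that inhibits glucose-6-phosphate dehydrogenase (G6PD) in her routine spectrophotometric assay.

Enzyme assignment requires separate knockdowns in intact cells. Deplete G6PD in one set of cultures and hexose-6-phosphate dehydrogenase (H6PD) in another, verifying both proteins by immunoblot after roughly three days. Label for an hour in 1 g/L glucose, then compare with control cultures using this estimate:

Product amount = (FD-PGL/PG1 area ÷ summed peak areas) × uptake per cell.

A decrease implicates the depleted enzyme. The working expectation is a large fall without G6PD and little change without H6PD.

Drug treatment is an unreliable shortcut. DHEA and the more selective G6PDi-1 inhibit glucose-6-phosphate oxidation, yet can increase FDG uptake and the oxidised fraction. An investigator relying on them could dismiss the very enzyme responsible. Each inhibitor should therefore be tested against vehicle with FDG-6-phosphate and, separately, glucose-6-phosphate, using lysate, 30 mM substrate and 0.6 mM NADP+ at 340 nm.

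This behaviour is thinly documented, and reports conflict. Determine the direction for each drug and cell line before relying on it.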